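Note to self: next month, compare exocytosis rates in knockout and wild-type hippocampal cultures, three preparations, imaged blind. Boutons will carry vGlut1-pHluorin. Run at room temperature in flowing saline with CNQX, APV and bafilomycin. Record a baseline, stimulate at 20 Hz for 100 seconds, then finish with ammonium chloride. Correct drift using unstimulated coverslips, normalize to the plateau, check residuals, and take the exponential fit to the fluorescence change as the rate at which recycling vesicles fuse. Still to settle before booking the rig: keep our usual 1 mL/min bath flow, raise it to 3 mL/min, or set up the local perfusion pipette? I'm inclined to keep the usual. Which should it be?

Faster flow mainly buys faster solution exchange, so it matters only if something in the fitted trace is waiting for a solution to arrive. Here the rise is started by electrical stimulation, with the blockers and bafilomycin already in the bath. The only switch after that is ammonium chloride, which comes once the kinetics are recorded and is read at its steady level. A slow arrival costs a little waiting without altering the rate constant.

Could the genotypes differ in some other way that slow flow would turn into an apparent change in fusion? One culture might release more glutamate or be more prone to recurrent firing, but CNQX and APV block the main route by which that would feed back. Other released substances could act locally, but tripling the bath flow would do little to clear a synaptic cleft, and nothing here points to such an effect. At room temperature, there is also no heated inflow whose temperature depends on flow speed.

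The knockout could retrieve or reacidify vesicles differently, which would distort an ordinary pHluorin trace. Bafilomycin keeps retrieved vesicles bright, so the signal accumulates with each vesicle's first fusion. Differences in reporter expression or pool size mostly change the amplitude, which plateau normalization removes, leaving the rate at which the recycling pool is used. Slow alkalinization of resting vesicles under bafilomycin is what the unstimulated coverslips capture, and the residuals will show if one exponential describes either genotype badly. None of those would be improved by moving saline faster.

The alternatives do have costs. Running at 3 mL/min uses three times as much bafilomycin and may disturb focus or bath level. A local pipette adds setup time and makes delivery depend on its position over each field. It would earn its place for a rapid acid quench or a precisely timed drug application, and this protocol contains neither.

Keep the usual 1 mL/min and book the rig.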